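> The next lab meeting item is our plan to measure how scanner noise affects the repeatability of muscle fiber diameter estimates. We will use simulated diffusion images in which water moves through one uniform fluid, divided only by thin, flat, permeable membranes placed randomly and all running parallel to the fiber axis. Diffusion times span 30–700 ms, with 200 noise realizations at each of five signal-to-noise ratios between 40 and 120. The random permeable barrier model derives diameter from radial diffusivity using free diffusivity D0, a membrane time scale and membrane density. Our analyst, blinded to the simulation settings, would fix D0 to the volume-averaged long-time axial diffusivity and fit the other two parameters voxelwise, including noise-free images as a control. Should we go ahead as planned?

The step that most deserves examination is fixing D0 from long-time axial diffusivity, since an error there would pass into both fitted parameters and then into diameter. In real muscle, intracellular structures and imperfect fiber alignment can hold that value below free diffusivity. Your simulation, however, contains one uniform fluid, and every membrane runs parallel to the fiber axis. Nothing obstructs motion along that axis, so axial diffusivity equals D0 at every diffusion time. That objection does not apply.

Noise could still bias the estimate, through the magnitude noise floor or through sorting of tensor eigenvalues. At signal-to-noise ratios of 40 to 120 and ordinary diffusion weighting, the floor should matter little. Sorting bias is worst when axial and radial values are similar, and long diffusion times separate them most, so the analyst has chosen the favorable end. Averaging over the volume then removes most random error. Whatever remains is part of how noise affects this pipeline, which is what you want to measure.

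Next, the membrane time scale and density might trade off if 30–700 ms captures only part of the radial decline. With a muscle-like diffusivity, those times give displacements of roughly 10 to 50 micrometers, a sensible range for muscle fibers. Fixing D0 also removes a major source of that trade-off, and any remaining amplification of noise would be a legitimate result.

Finally, the model is approximate and might return a biased diameter even from perfect data. But randomly placed, flat, permeable membranes are the geometry it was built for, and your noise-free control already separates such an offset from noise effects. Two hundred realizations will estimate each standard deviation to about 5% if the errors are roughly normal, which is ample across a threefold range of noise.

None of these concerns survives as a reason to change the design, and I am confident it answers your repeatability question for this simulated tissue. Go ahead as planned.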